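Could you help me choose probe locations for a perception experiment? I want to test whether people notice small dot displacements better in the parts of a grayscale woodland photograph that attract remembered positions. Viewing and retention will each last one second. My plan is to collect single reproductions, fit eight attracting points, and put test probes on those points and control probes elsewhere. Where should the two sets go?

A quick eight-point fit could put your controls inside attracting regions it missed, blurring the contrast. Scenes produce graded clusters that even 20 prototypes represent poorly.

Map the density first by serial reproduction. Start about 500 chains at uniformly random locations, hand each response to a new person for about 20 iterations, and check that the distribution has stabilized. Smooth with a Gaussian width of 0.04 of image size, reporting this and viewing time with any region count. In scenes, people detect shifts better where this density is high. Put test probes there and controls where it is low.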